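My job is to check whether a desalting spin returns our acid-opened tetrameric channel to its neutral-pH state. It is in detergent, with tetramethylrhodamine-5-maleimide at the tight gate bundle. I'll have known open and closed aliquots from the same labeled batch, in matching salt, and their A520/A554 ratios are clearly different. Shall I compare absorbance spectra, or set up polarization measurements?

This is a contact signal from probes with little room to move, so it could reflect their ability to align as much as their spacing. At a gate like ours, opening can actually strengthen the dimer band, probably by letting the dyes turn face to face. That would mislead me if I translated more dimer into less distance.

But I won't be making that translation. I'm asking whether a sample matches a reference whose state is already known. Any odd stacking behaviour will be shared by the references, since they come from the same batch. Whichever state has the larger ratio, the comparison works equally well.

Absorbance will do. I'll blank with the appropriate buffers, scan both references and the desalted sample, and see whether its ratio has returned to the closed value.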